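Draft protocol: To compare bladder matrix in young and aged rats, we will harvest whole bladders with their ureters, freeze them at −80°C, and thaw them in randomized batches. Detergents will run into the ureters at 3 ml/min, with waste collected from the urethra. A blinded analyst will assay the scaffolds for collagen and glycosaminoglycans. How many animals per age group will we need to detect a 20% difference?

Comments: The preparation forces liquid through an expandable organ with a restricted drain. Anything plumbed like this tends to distend and exchange its contents poorly, so processing may alter the very material being measured.

A rat bladder emptying through its urethra loses roughly half its collagen and most of its glycosaminoglycan, probably from stretching, and it is also less well cleared of DNA. Those losses dwarf the difference you seek. If old and young walls stretch differently, they may also lose different amounts, creating or hiding an age effect. More animals would not remove that bias. Opening the apex keeps both components near native levels, so estimate your numbers from bladders prepared that way.

1. Cut off the apex at the same landmark in both age groups, and connect both ureters with 26-gauge needles.
2. Pump at 3 ml/min, clearing or widening the outlet at any sign of swelling.
3. Give 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours, and a 24-hour water rinse.
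4. In a pilot at each age, check nuclear clearance and compare matrix per dry weight with native tissue.
5. Calculate group size from the variation between animals in that freely drained pilot.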